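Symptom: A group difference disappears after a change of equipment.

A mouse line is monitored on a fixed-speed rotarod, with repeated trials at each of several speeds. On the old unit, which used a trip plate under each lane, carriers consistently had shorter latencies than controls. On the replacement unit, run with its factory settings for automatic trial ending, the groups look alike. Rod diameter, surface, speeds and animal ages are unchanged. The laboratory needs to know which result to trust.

Likely cause: Such data arise when instruments stop their clocks at different events. A trip plate waits for a fall, while some units also stop when a clinging mouse rides a full turn. If controls hang on longer than carriers, the second rule removes the difference. The first retains it but makes it easy to mistake for clumsiness.

Remedy:

1. Check the settings, disable stopping on rotation, and film a session.
2. In each trial, log the first passive turn, the number of turns, and the fall or time limit.
3. Split total time at the first turn into walking and remaining time. With no turn, all of it is walking time.
4. Compare groups on each measure at each speed, accounting for sex and repeated trials.

Interpretation: A gap confined to remaining time, with fewer turns in carriers, would reconcile the instruments and suggest less ability or willingness to hang on. Check weight and wire hanging before claiming weakness. A gap in walking time fits a coordination problem. If mice hardly ever rotate, the stopping rules agree, so look for another cause.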